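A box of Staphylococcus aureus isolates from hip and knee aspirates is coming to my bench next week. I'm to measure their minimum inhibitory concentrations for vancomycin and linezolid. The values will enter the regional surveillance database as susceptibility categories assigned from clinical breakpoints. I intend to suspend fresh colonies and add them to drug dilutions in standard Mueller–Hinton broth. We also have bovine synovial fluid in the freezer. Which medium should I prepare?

An inhibitory concentration depends on the medium and on when the drug goes in. With shaking in synovial fluid, S. aureus collects into tiny aggregates that reach visible size over hours. In the bovine fluid, the value can run some 4–30 times above broth, and higher still after a delay.

That would concern me if the question were how a drug performs against an established joint infection. Both sizes can occur there, and results aren't uniform across labs, so I would check my isolate, drug and fluid and dose at each measured size.

But these numbers are going to be read against clinical breakpoints, the thresholds separating susceptible from resistant. Those are defined in standard broth dosed at inoculation. A value from joint fluid couldn't be interpreted against them, and might put a susceptible isolate in the wrong category. Coming from a hip or knee doesn't alter how an isolate is classified.

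The synovial fluid can stay frozen. I'll prepare broth, run the standard panels and submit the categories.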